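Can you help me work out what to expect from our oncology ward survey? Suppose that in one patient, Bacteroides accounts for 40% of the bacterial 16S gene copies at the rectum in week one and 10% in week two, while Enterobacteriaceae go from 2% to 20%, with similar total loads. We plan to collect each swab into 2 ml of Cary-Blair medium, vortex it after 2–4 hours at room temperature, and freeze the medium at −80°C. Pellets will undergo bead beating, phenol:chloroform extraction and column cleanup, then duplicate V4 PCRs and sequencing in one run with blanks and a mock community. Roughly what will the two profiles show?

I'll start with what the sequencer responds to, which is the share of amplifiable 16S copies in each pellet, from living or dead cells. Since the starting figures are already gene copies, differences in copy number between taxa need no further correction.

Could I see this shift if the patient hadn't changed? Enterobacteriaceae might grow in the tube while Bacteroides stalls in oxygen. Going from 2% to 20% would take about three and a half extra doublings in the second swab alone. Cary-Blair is a buffered, reducing, nutrient-poor medium, and although the swab brings some nutrients, 2–4 hours at room temperature allows little growth after a lag. Even one doubling would only turn 2% into about 4%, and would barely dent Bacteroides. Oxygen-killed Bacteroides would still supply DNA.

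Could processing hide the shift? Freezing and thawing may rupture some cells, leaving their DNA in the discarded supernatant, but loss of viability is far more common than complete disintegration. Together with extraction and primer bias, that may move the percentages somewhat, in a similar way for both swabs. It is very unlikely to cancel fourfold and tenfold changes in opposite directions. Both groups lyse readily and amplify well with standard V4 primers.

I also wonder about the medium inhibiting PCR or adding background DNA. Pelleting, organic extraction and column cleanup should remove its salts and most other inhibitors, and a properly loaded rectal swab should swamp contaminants, which the blanks will reveal.

So I expect the profiles to track the real change: roughly 40% Bacteroides and 2% Enterobacteriaceae in week one, then roughly 10% and 20% in week two, with modest technical offsets. With similar total loads, that means about a fourfold fall in Bacteroides and a tenfold expansion of Enterobacteriaceae. The plan is suitable as it stands.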